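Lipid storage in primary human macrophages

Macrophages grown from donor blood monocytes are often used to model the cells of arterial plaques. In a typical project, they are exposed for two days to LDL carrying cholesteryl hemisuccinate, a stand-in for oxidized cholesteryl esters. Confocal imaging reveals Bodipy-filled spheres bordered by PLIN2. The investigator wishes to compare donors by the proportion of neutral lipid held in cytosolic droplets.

The customary analysis scores every PLIN2-bordered sphere as a droplet, but that border does not exclude a lysosomal membrane. In mouse RAW264.7 cells given these particles, PLIN2 can encircle lipid that seems largely endolysosomal. Donors who trap more lipid could thus be mistaken for donors who make more droplets. Reports from other laboratories are inconsistent, and human cells may behave differently, so test them directly.

For each donor, prepare parallel native and acetylated LDL cultures, retain serum, and check survival. Add LAMP-2 to the Bodipy and PLIN2 stain. Trace intensity across each sphere in a single confocal plane, using a cutoff at which acetylated LDL droplets have no LAMP-2 ring. Lipid lying between two LAMP-2 peaks is endolysosomal, however good its PLIN2 border. A droplet must have PLIN2 and lack that ring.

Express each class as a fraction of the cell's Bodipy volume, keeping double-positive and unresolved spheres apart. Verify representative cultures by electron microscopy, which distinguishes an endolysosome's bilayer from a droplet's monolayer.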